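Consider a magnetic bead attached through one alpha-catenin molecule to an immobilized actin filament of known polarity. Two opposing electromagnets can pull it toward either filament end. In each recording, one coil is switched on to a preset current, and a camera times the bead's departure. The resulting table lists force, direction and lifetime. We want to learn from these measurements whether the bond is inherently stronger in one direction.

At constant force, a bond with a single off-rate survives with probability exp(−kt), so k is the reciprocal of its mean lifetime. Yet every bond here first experienced a sudden rise in force. If that rise changed its state, the table measures release after a jolt, and any asymmetry may depend on the jolt. Averaging more lifetimes or removing the shortest cannot recover the undisturbed bond. We therefore need rates obtained under slow loading.

Let force rise gradually at r(F) = dF/dt, and let S be the fraction of bonds remaining. If release depends only on present force, then dS/dt = −k(F)S. Changing variables gives dS/dF = −k(F)S/r(F). The probability density of rupture forces is p(F) = −dS/dF, and hence

k(F) = r(F)p(F)/S(F).

A bond without memory must give the same k(F) under steps and ramps. That prediction supplies the test.

1. On the same preparation, ramp the calibrated magnetic force at about 5–6 pN/s in each direction.
2. Since the derivation takes S(0) = 1, retain only bonds formed at zero force and discard reattachments under load.
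3. Since r is the rate actually delivered, estimate it from linear fits of force against time over the 200 ms before rupture.
4. Evaluate k(F) for each direction, bootstrap its uncertainty, and compare the rupture distributions by a Kolmogorov–Smirnov test.
5. Confirm sensitivity with a known directional bond, verify the construct's conformation, and compare low-force rates with unloaded fluorescence lifetimes. Any upward pull may accelerate release.
6. Overlay step and ramp rates for each direction.

Matching curves support using the steps. Diverging curves mean the asymmetry must be reported as protocol dependent, and varying the current's rise time can probe why. The only direct evidence for such divergence concerns an optically trapped dynein fragment. Rapid loading is the proposed cause, and no safe rise time is established.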